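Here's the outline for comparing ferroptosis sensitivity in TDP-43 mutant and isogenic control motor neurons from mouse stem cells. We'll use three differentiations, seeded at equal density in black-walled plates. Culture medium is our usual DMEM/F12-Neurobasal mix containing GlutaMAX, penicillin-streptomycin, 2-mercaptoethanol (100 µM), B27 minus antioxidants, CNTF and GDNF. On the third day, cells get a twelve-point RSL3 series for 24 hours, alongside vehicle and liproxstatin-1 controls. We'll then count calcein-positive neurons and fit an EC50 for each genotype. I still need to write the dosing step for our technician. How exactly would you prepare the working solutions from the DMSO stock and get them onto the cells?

The routine method would be to dilute RSL3 in the usual medium, so its ingredients need examining first. B27 minus antioxidants removes the obvious protective supplements, but 100 µM 2-mercaptoethanol remains. RSL3 is a chloroacetamide and can react with thiols, although direct loss should be slow at this concentration and pH. The stronger concern is biological: mercaptoethanol increases cysteine delivery and supports glutathione synthesis. RSL3 acts downstream at GPX4, so killing may persist, but the extra thiol supply could shift the curves and mask a genotype difference. That risk is credible, though results differ between labs and its size is uncertain, and liproxstatin rescue would not reveal it.

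Adding concentrated drug to existing medium would leave much of the thiol behind, so a medium exchange is preferable. Motor neurons detach easily, which calls for gentle pipetting. Solubility and unequal solvent exposure are handled by making the series in DMSO.

The dosing step should therefore use medium made without mercaptoethanol. Thaw a single-use 10 mM RSL3 aliquot and prepare twelve threefold concentrations in DMSO, starting at 10 mM. Immediately before dosing, dilute each 1:1,000 into warm, otherwise complete medium, giving 10 µM down to about 0.06 nM. Include 1 µM liproxstatin-1 in rescue solutions from a 10 mM stock, and match every condition to 0.11 percent DMSO. Working a few wells at a time, rinse once gently with mercaptoethanol-free medium, then replace it with 100 µL of dosing solution per well for a 96-well plate. Treat both genotypes identically and incubate for 24 hours.

As the one added precaution, keep a few vehicle wells of each genotype in the original formulation, exchanged the same way, to show whether thiol withdrawal itself reduces survival.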